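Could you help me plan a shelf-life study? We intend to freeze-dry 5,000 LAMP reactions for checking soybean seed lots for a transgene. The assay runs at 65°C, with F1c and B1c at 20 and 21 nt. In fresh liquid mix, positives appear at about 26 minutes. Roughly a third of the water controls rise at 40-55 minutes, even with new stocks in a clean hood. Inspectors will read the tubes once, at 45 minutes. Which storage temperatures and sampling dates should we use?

Hold the bulk order, because your fresh mix already fails at the intended reading time. A storage study would confound deterioration with background that probably comes from the primers. Shorter F1c and B1c segments often reduce that background and can also speed amplification.

1. Order four FIP/BIP pairs, cutting both segments at their 5′ ends to about 17, 15-16, 14 and 12 nt. Aim for melting temperatures near 57, 52, 47 and 40°C, calculated for each segment alone. Preserve F2, B2 and the outer and loop primers.

2. Follow replicate positives and water controls for 90 minutes with every pair.

3. Sort the pairs by their worst control: minimal signal, weak endpoint signal, a rise after 45 minutes, or an earlier rise. Keep the quickest pair in the best class, or choose a new site if none is clean.

4. Verify it with about 20 negatives and a dilution series in seed extract. These lengths rest on limited evidence, so repeat that check on a small dried batch.

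5. Then store tubes at 4, 25 and 37°C, testing weak positives and negatives at 0, 1, 3, 6 and 12 months.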